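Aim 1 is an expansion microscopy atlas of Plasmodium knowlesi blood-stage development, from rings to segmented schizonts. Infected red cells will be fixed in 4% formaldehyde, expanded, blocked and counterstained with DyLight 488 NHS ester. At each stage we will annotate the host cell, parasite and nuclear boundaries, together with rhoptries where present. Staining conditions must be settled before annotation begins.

In P. falciparum schizonts, this dye outlines all three boundaries when diluted in 3% BSA/PBS, but favours protein-dense organelles in plain PBS, even after BSA blocking. My own suspicion is that dye-labelled albumin lodges at membranes. P. knowlesi may respond differently, so for each stage we will split one blocked gel, stain with 10 µg/mL dye in each diluent and image with identical settings. Wherever BSA gives clearer cell and nuclear rims, we will annotate boundaries from that piece and take rhoptries from the PBS piece.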